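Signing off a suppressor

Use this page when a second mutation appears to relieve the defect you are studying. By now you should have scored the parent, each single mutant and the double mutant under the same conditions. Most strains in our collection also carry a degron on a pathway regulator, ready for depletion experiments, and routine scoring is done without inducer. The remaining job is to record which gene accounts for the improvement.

1. Count the degron as a mutation. Even uninduced and without TIR1, it can remove roughly nine-tenths of the protein.
2. Blot stage-matched tagged and untagged cells with an antibody to the native protein, because normal growth can hide that loss.
3. Score all four genotypes with and without the degron. A shared tag need not cancel out, since mutants may respond where the parent does not.
4. Credit the second mutation alone only for improvement seen in untagged strains. If the tag relieves the original defect, record it as a suppressor.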